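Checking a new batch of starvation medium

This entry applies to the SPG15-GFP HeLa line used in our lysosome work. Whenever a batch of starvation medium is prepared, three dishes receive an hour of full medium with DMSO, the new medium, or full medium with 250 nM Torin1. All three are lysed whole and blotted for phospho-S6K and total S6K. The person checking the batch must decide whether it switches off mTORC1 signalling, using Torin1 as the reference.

1. Confirm the readout. Torin1 misrepresents starvation in SPG15 recruitment assays, because it traps mTORC1 on lysosomes and SPG15 leaves. This blot measures only kinase output, which both treatments suppress, so Torin1 is a sound reference.
2. Divide phospho-S6K by total S6K in each lane, because loading varies.
3. Normalise to the fed lane, so that batches run on different blots can be compared.
4. Accept the medium if its value approaches the Torin1 value, since that shows signalling is off. This decision needs no localisation controls.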